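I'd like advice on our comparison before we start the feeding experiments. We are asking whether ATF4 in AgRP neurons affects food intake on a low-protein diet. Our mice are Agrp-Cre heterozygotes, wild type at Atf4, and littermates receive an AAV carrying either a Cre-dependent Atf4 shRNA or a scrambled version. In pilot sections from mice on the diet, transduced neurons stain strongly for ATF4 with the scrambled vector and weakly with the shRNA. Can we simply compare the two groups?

Controls are informative only if they still express the gene. Floxed controls sometimes do not: Atf4 MGI:4360510, judging from one colony, is null without Cre because its cassette disrupts the first splice donor. Untested floxed stocks therefore need junction sequencing and an induced protein comparison between Cre-negative homozygotes and wild types.

Your Atf4 locus is unmodified, with the lox sites confined to the vector, so that workup does not apply. Go ahead as planned. Randomize littermates between vectors, measure intake blind, and compare the groups with each mouse as one replicate.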